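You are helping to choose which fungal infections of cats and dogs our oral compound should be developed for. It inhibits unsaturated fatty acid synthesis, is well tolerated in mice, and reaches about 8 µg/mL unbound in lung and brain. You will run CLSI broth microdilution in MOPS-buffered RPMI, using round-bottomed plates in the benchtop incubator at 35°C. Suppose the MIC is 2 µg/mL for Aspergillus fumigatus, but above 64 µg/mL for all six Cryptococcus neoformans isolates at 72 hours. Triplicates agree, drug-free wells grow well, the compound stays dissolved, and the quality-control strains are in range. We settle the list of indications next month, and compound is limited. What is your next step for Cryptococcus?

The result itself looks sound. Six isolates agree, the controls grow, the compound stays dissolved and the quality-control strains are in range, so repeating the same plates would waste material. Seventy-two hours is long enough for Cryptococcus. Rescue by fatty acids in the medium is also unlikely, because plain RPMI supplies none, and the Aspergillus result shows that the compound can work there.

What matters is whether those wells represent an infected animal for this particular target. The method was built to give reproducible readings for established antifungals, and MOPS lets it run in room air. Your benchtop incubator therefore supplies almost no carbon dioxide, whereas lung and brain have around five percent.

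That difference is often unimportant, but it could matter here. Carbon dioxide at tissue levels is a stress for Cryptococcus, and adapting to it involves membrane lipids. Bicarbonate also feeds the first step of fatty acid synthesis. A yeast that tolerates reduced unsaturated fatty acid production in air might therefore tolerate it poorly in the host. The few degrees between your incubator and a cat worry me less, since warmer membranes generally need less unsaturation.

Poor uptake, efflux or an insensitive enzyme could equally explain the resistance, and the MIC would have to fall more than eightfold to reach your exposure. That argues against spending compound on infected mice. Still, brain penetration is valuable for cryptococcosis, and a couple of plates would cost little.

I would retest the six isolates once, in parallel in air and five percent carbon dioxide, keeping everything else the same. Confirm that the medium holds its pH, and read each endpoint against adequately grown drug-free wells from the same atmosphere. Keep Cryptococcus on the list if the MICs fall comfortably below 8 µg/mL, ideally to 2 or less, and otherwise drop it next month. I think continued resistance is the likelier outcome, but a useful shift is plausible enough that I would not exclude the indication on results in air alone.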